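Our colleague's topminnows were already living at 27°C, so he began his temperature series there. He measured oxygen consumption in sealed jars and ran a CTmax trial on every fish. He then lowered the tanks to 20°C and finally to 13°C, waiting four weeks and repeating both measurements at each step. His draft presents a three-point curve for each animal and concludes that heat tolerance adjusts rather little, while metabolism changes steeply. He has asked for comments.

The descending schedule could exaggerate both conclusions. Warm acclimation and heat trials can keep CTmax around a degree higher, and metabolic rate lower, even after four cold weeks. That would flatten his tolerance curves and steepen his metabolic ones. Because every fish followed one sequence, these data cannot separate history from temperature, and the draft should say so.

Averaging with an ascending series would leave about half the bias, since previous cold appears to have no corresponding effect on warm readings.

I recommend repeating the series upward with untested fish. As the stock lives warm, allow six to eight weeks at 13°C first, sampling different spare fish until readings settle. Run the jars before each heat trial, and include controls kept at one temperature.

If he also runs a concurrent descending group, he should lengthen its waits and report the difference between directions at each temperature, with confidence intervals. Divergence only at the cold end would suggest carryover. That check matters because the evidence involves one species and two temperatures, and these remedies are unproven.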